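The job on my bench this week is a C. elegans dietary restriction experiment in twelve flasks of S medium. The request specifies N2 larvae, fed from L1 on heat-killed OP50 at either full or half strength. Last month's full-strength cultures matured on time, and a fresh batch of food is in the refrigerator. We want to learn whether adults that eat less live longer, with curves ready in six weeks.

Last month's cultures tell me that full strength was enough, but not how much it had to spare. Live bacteria can be thinned something like thirtyfold before larvae arrest, whereas heated food may produce dauers at half strength. I could lose the whole restricted group, or end up scoring a few unrepresentative escapers.

Since our question concerns adults, I will rear all the larvae at full strength, wash them as young adults, and only then assign rations. I will keep heating time, temperature, storage and worm density constant, check that the fresh batch supports development, and verify adulthood before counting deaths.

If restriction from L1 proves essential, I need a pilot, especially as the twofold threshold is only loosely established. I would test this batch at 200, 100, 75, 50 and 25 percent beside matched live food, counting adults daily for a week. I would sample thin, dark, non-pumping larvae and confirm dauers by survival in 1 percent SDS. Only rations that let nearly everyone mature would go on the calendar.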